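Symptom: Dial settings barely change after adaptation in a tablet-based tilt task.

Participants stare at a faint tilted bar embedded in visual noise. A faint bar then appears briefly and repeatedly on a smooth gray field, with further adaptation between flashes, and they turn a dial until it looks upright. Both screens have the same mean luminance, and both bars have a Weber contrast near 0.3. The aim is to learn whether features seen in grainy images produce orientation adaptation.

Likely cause: The noise is present during adaptation and missing during the test. Dissimilar backgrounds can reduce the aftereffect despite equal luminance, especially with faint bars. Near a Weber contrast of 1.0, expect little or no such influence.

Remedy: Embed the adjustable bar in fresh noise samples with the adaptor's statistics, mean luminance and aperture. Keep smooth gray as the mismatched comparison. Record unadapted settings on both backgrounds, and calculate each aftereffect as the mean adapted setting minus the mean unadapted setting on that same background.

Verification: Give every participant all four adaptor and test pairings in counterbalanced order: noise with noise, noise with gray, gray with noise, and gray with gray. If similarity matters, both matched pairings should give larger shifts. If salience is responsible, the largest should follow a conspicuous adaptor on gray and a test obscured by noise. Also inspect the scatter of the settings, which will grow if noise simply makes the bar harder to judge.

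Few observers underlie this advice and there is no established measure of similarity, so let these pairings show the effect's size for your images.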